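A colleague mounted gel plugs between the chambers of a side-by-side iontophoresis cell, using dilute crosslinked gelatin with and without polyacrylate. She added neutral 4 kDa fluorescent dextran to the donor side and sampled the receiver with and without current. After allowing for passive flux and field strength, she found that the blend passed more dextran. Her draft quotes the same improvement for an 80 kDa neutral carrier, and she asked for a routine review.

Tracer flux reflects how a molecule of that size negotiates the pores, as well as how fluid flows. Enlarging the tracer can roughly halve its mobility in gelatin while boosting it in an anionic blend, so hindrance need not cancel between plugs. Her quoted improvement could be about threefold too low.

She should repeat both plugs with 4, 20 and 80 kDa dextrans, divide each passive-corrected steady flux by donor concentration and field, and quote the 80 kDa ratio. Laboratories do not all see this pattern, so those runs must establish whether her plugs show it.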